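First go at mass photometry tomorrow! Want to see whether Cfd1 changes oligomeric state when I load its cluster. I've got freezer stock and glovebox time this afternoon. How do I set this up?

Start apo and loaded samples today, including a chelated control. Cfd1's cluster site spans two subunits, so stray metal could make colorless stock dimeric and hide the change.

1. In the box, reduce the thawed stock with 5 mM DTT for an hour and split it three ways. Check its spectrum for residual cluster.
2. Leave one portion overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS pH 7.0, and desalt it tomorrow.
3. To another, at around 50 µM, add four equivalents each of ferrous iron and sulfide. Give the third buffer, and leave both for two to three hours.
4. Spin and desalt into anaerobic, filtered 25 mM HEPES pH 7.5, 150 mM NaCl and 1 mM DTT, avoiding detergent and glycerol. Confirm loading by the broad absorbance near 400 nm.
5. Keep both concentrated, cold and anaerobic overnight. Tomorrow, take out one sealed 1 to 2 µM aliquot per measurement, plus sealed buffer.
6. Calibrate, check a buffer blank, and dilute to 10 to 20 nM in the drop. Record immediately for 60 seconds, in triplicate, and repeat at around 50 nM.

Yeast Cfd1 is about 32 kDa, near or below the detection limit on many instruments, so monomers will be undercounted. Look mainly for dimer near 64 kDa and tetramer near 128 kDa, plus tags. Dimer loss after chelation suggests a metal bridge. Confirm later by reloading the stripped protein and mutating the bridging cysteines to alanine.

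If all three look alike, dilution may have separated a weak complex or air may have damaged the cluster. Anaerobic gel filtration at micromolar concentration is the best follow-up, so save some of each.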